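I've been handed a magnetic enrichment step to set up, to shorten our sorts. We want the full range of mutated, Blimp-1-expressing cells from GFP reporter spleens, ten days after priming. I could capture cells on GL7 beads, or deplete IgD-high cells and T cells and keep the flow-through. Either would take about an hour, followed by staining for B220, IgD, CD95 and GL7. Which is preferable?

Capture makes one property a condition of ever being measured. Any subgroup short of that property is lost wholesale, and the rest look more important than they are. In clone tracking, a strict sequence-matching rule can similarly erase a major clone, possibly because the DNA shared by its reads differs from the reference.

The beads would impose my cutoff. Germinal center cells seem to give up GL7 as Blimp-1 builds, so I suspect that capture would favor early stages. I don't know how little GL7 the beads can catch, but inspecting their flow-through for GFP-bright, CD95-positive B cells should tell me.

I'll choose depletion, and preserve its advantage at the sorter. Within B220-positive, IgD-low, CD95-positive cells, I'll collect the GL7-positive reporter-expressing cells plus the GL7-low bright ones, which are also mutated. I'll reject GL7-negative dim cells, since they're mostly germline, along with conventional plasma cells. A few sequences from each fraction should show whether those divisions hold after enrichment.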